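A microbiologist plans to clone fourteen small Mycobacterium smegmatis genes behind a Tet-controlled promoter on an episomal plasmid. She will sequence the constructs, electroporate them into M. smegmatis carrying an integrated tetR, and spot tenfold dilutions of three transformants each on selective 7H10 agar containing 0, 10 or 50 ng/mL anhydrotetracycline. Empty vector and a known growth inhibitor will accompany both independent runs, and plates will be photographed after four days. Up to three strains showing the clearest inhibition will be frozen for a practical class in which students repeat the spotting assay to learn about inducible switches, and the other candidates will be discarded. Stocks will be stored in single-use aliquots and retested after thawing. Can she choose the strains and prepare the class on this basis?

For an inhibitory gene to reveal itself here, the construct must be intact, repression must let the transformant survive, and induction must make enough product to slow growth. Sequencing establishes the first, and the known inhibitor shows that the host, inducer and plates support a working switch. Adequate expression of each candidate remains unverified, so a real inhibitor could look inactive. A very toxic one might also be lost through leaky expression. Either would matter if she were classifying gene function, but she needs only a few strains that respond visibly, and overlooking others costs the class nothing.

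Misleading positives would matter more, and they are well covered. Anhydrotetracycline at 50 ng/mL is unlikely to inhibit M. smegmatis by itself, and the empty vector would expose it if it did. Plates without inducer identify constructs that are always sick, while three transformants and two runs make a clonal oddity improbable. Four days is normally enough for clear growth, and inducer decay severe enough to spoil the demonstration would be apparent in her own plates, since the students will use the same assay.

The remaining risk is that mutants escaping inhibition take over a stock. A few colonies in the densest induced spots would be unsurprising and would not obscure a difference across several dilutions. Single-use aliquots limit passaging, and retesting after thawing checks the material the students will actually receive. There is no guarantee that any of the fourteen will inhibit strongly, but the known inhibitor could itself demonstrate the switch.

She can choose the strains and prepare the class as planned. Those that grow well without inducer, are clearly inhibited with it and behave the same after thawing have shown everything the lesson requires.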